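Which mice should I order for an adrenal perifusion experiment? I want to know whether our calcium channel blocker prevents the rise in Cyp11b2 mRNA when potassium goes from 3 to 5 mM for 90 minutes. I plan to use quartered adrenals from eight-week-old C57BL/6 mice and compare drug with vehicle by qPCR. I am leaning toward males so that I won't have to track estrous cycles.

**Best answer:** Order females. That potassium step roughly doubles Cyp11b2 mRNA in female fragments, but produces no detectable induction in male ones. With males, you risk having nothing for your blocker to block.

Start with a drug-free run. Feed a potassium-deficient diet (below 0.02% K+) overnight, which is part of the working protocol although its necessity is unproven. Trim and quarter both adrenals, keeping them apart. Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min. After 30 minutes at 3 mM K+ and another 60 with vehicle, switch one gland to 5 mM for 90 minutes. Leave its partner at 3 mM.

For each mouse, calculate 2^(−ΔΔCt), where ΔCt is Cyp11b2 Ct minus reference Ct, and ΔΔCt is stimulated minus control ΔCt. Expect a shift of about one cycle. If there is no induction, troubleshoot the preparation.

Once your females respond, repeat with the blocker present during the 60-minute pretreatment and the stimulation. Run it alongside vehicle and 10 nM tacrolimus, which abolishes induction.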